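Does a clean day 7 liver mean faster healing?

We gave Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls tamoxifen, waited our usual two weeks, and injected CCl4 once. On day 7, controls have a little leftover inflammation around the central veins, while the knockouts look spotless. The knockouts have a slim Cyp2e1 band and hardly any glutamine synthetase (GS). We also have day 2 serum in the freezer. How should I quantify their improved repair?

Sections like these can arise when the knockout was never detectably injured. Deleting endothelial Wls two weeks ahead weakens pericentral identity and can prevent visible damage from one CCl4 dose, even though some hepatocytes still stain for Cyp2e1. Deletion also removes GS, so its absence does not prove cell death.

Run ALT/AST on that serum first. Expect high values in controls, and knockout values resembling those of vehicle-treated knockouts. You do need the measurement, because other zonation mutants show reduced or unchanged injury. The Wls evidence is also sparse, so use a pilot with an earlier bleed to look for transient damage.

To test healing, reverse your order. Inject CCl4 on day 0, then give three consecutive daily tamoxifen doses to both genotypes, with parallel groups receiving no CCl4. Confirm matching ALT/AST rises on day 2, with comparable histology and F4/80-positive infiltrates on days 3–5. Only then compare GS, Cyp2e1 and E-cadherin domains around days 5, 7 and 15, each against its genotype's baseline.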